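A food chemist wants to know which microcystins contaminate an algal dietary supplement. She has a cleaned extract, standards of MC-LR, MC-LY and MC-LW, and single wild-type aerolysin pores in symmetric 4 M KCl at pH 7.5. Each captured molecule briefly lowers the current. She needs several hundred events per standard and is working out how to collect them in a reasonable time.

Dilute the standards first, to final cis concentrations of about 50 nM for MC-LR and at most 25 nM for MC-LY or MC-LW. The reason follows from how events arise.

An empty pore waits an average of 1/(kc) for a molecule, where k is the capture rate constant and c is concentration. It then stays occupied for a mean time τ. Each cycle gives one event, so:

Events per second = 1/[1/(kc) + τ].

Aerolysin captures microcystins efficiently, and τ can reach hundreds of milliseconds. Adding analyte shortens only the wait, so the rate cannot exceed 1/τ.

Excess also breaks this simple cycle, producing two-level blockades that often never clear. Whether sticking or a second molecule causes them is unsettled, but they obscure the depth that identifies each congener.

The other adjustable term is τ. MC-LY and MC-LW linger at 100 mV, so record all three standards and the extract at about 160 mV.

These concentrations rest on limited evidence, so check the trace. Dilute if events step or stick, and record longer if they are clean but infrequent.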